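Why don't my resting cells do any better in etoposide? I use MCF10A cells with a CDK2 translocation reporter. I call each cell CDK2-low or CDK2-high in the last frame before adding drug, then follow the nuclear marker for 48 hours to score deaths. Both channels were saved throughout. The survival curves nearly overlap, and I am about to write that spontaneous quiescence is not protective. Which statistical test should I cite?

Read the reporter through all 48 hours, including in daughters, before choosing a test. Etoposide can push cycling cells into quiescence, and their better survival can pull your CDK2-high curve up toward the other one. Plot separate curves for lineages that were already quiescent, those that converted, and those that kept cycling. Because converting requires staying alive, also classify living cells after most conversions and compare only later deaths. Then test p21-knockout cells, which lack spontaneous quiescence. Protection predicts that they fare worse than wild type in drug, beyond any difference in vehicle.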